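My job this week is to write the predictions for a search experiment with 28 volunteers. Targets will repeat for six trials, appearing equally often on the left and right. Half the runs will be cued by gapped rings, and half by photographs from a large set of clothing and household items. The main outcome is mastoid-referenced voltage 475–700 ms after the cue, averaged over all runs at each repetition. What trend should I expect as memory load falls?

That average treats two kinds of input as though they produced a single response. If one drives a signal above baseline and the other below, both responses can weaken while their mean hardly moves. Sharing a latency doesn't make them the same component.

For rings, I expect a late positive component (LPC) that declines. For photographs, the limited evidence points to a frontocentral negative slow wave that also declines, which sends the voltage upward. Whether meaning, complexity or something else accounts for the difference is unsettled. I can't predict the balance, but the combined trend could be nearly flat, and we'd conclude that load never changes. Splitting the data while calling both halves an LPC would be no better, since photographs would then seem to become more burdensome with practice.

So I'll write two predictions, falling voltage for rings and rising voltage for photographs, and pool target sides but never stimulus types. Within each type, we'll establish sign and distribution first, using Fz, Cz and Pz traces and a late-window map averaged across repetitions. If the photographs give the expected negativity, we'll score its signed mean at Cz, with separate measures for the preceding N2 (200–250 ms) and N400 (350–450 ms), and describe the rise as a shrinking slow wave.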